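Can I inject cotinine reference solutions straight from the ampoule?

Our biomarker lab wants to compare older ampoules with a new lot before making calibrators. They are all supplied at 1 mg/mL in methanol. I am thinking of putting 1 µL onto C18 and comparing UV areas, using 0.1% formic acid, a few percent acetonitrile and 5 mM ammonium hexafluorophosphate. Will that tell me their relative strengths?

It may, but first confirm that one ampoule gives the same good peak every time. With nicotine, that concentration and volume in methanol produces distorted, changeable peaks at 5 mM hexafluorophosphate. A tiny injection is therefore no assurance that the solvent is harmless. Whether cotinine follows suit has not been established.

Inject the new lot several times exactly as you propose, and lay the traces over each other. Compare their contours along with their areas. Next, do this with the same amount of cotinine dissolved in mobile phase.

Two clean, steady sets mean you can inject directly. If only the mobile phase set behaves, that is the better diluent, but since your material comes in methanol, you may prefer to try 0.5 µL or 20 mM salt. Each cures the problem for nicotine. If both sets misbehave, methanol is not the full story, although I would still start with those two changes.

Overlay again after adjusting anything, and compare the lots once your actual injection gives a consistently well-shaped peak.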